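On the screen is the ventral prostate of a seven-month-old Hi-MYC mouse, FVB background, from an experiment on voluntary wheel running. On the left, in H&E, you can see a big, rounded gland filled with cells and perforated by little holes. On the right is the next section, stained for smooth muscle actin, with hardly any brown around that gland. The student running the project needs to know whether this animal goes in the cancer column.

Those little holes are what would catch a pathologist's eye. They make this a cribriform lesion, and with MYC as the driver, such lesions often lose almost all their muscle before invading anything. Basal cells outlast the sheath, so the missing brown cannot settle our question.

We need a neighboring section stained for p63 or keratin 5. First make sure the benign glands have stained. Then travel around this gland's edge, looking for thin, flattened basal cells. If you find some, and nothing pushes into stroma, you have cribriform prostatic intraepithelial neoplasia, or PIN.

Now suppose a little nest pokes into stroma where the muscle has gone. That is apparent microinvasion, and glands like this one are where it starts. Its nuclei will probably look quieter than those of ordinary PIN, so don't let them reassure you. Note any basal cells and tally it separately.

What earns a place in the definite cancer column? You must see glands infiltrating stroma or fat with no basal cells whatsoever. Since survivors can be sparse, check a second level too.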